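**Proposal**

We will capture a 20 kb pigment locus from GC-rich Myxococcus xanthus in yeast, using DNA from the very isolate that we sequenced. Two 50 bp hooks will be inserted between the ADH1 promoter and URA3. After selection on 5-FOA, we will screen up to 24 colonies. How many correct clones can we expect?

**Review**

Strain differences at the hooks would be the usual concern, but your sequence and DNA come from one isolate. What troubles me is that the counter-selection dictates how much homology you can offer. A filter can only enrich what is made, and restricting the productive step may leave nothing to enrich.

The hooks share a slot of about 130 bp. In Streptomyces this design can fail entirely, probably from inefficient recombination. Whether Myxococcus behaves likewise needs checking, but you may have no positives to find.

I recommend arms of about 1 kb flanking the complete promoter-URA3 cassette, where the size limit doesn't apply. Preserve their genomic order and orientation, and open the vector at a unique site between promoter and gene, so that 5-FOA still kills cells that merely rejoin it. Pilot both designs on one genomic digest, and base your expected yield on clones confirmed by PCR at both ends and the middle.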